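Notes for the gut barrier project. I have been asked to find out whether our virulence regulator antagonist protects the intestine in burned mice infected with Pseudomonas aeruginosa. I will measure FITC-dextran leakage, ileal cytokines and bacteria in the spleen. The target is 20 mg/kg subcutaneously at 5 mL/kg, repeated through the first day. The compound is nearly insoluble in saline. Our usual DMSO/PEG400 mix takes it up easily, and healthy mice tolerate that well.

Healthy mice can't tell me whether that mix treats the disease. About 35% PEG400 prevents Pseudomonas growth, and even 5% DMSO slows it. Together they can ease inflammation, lower spleen counts and perhaps halve gut leakage, wherever the wound is. My vehicle controls could be so improved that a good drug shows nothing. Slightly weakening the mix wouldn't make it inert.

I'll therefore leave both out. Dose divided by volume gives 4 mg/mL. I'll sonicate the powder into sterile water containing 10–20% w/v sulfobutylether-β-cyclodextrin, check pH and tonicity, filter the clear solution, and confirm content and stability. Sesame oil is my fallback, though never by vein.

The masking evidence rests on one heavily dosed model, and my replacement is unproven. I need growth curves for each ingredient, the full vehicle and plain medium at equal nutrients. The deciding test is vehicle versus equal-volume saline in burned, infected mice, dosed and measured as planned. I'll tolerate only a difference far smaller than the anticipated protection, and carry both controls forward. If the old solvents prove unavoidable, I'll minimize total exposure and enlarge groups for the narrower window.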